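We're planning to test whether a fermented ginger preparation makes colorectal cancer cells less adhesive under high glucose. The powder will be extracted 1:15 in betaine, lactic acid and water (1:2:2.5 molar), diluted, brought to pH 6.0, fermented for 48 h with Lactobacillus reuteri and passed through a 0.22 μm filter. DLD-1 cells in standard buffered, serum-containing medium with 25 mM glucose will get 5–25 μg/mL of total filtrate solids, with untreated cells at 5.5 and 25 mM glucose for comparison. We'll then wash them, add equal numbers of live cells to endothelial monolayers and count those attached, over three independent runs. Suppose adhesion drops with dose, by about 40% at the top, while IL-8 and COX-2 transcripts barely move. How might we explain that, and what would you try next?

Let's first ask what reaches the cells, because betaine and lactate pass through the filter and probably make up much of the solids. Could they cause the drop through acidity, osmotic stress or toxicity? If we treat all 25 μg/mL as solvent, we get roughly 0.1 mM betaine and 0.2 mM lactate. That adds well under 1 mOsm to a medium of about 300, and the buffer easily absorbs any acid. Serum and the cells' own glycolysis already supply more lactate. We'd generally need millimolar to tens of millimolar additions for trouble, so carryover is an unlikely explanation.

Could we just be counting fewer cells because they died? We're loading equal numbers of live cells, so that is unlikely to account for 40%. Washing also leaves little preparation to act on the endothelium.

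So we'd read this as a real reduction in tumour cell adhesiveness caused by the preparation. Flat IL-8 and COX-2 transcripts don't conflict with that, since attachment depends on surface molecules and their activity. Our leading candidates are fewer E-selectin ligands, such as sialyl Lewis a or x, reduced integrin activation or surface abundance, and altered cytoskeletal spreading. None requires either transcript to change, although one sampling time could also miss an early response.

Next, we'd measure those glycans, CD44 and total and active β1 integrin by flow cytometry. We'd then use blocking antibodies against E-selectin or β1 integrin: if blockade lowers adhesion and the preparation adds little further effect, they probably share a route. We'd also treat cells at 5.5 mM glucose, with a mannitol osmotic control, to see whether we're reversing a glucose effect or lowering adhesion generally. Finally, comparing unfermented extract and a ginger-free ferment at matched dilutions would tell us whether the activity comes from ginger, its fermentation or bacterial products.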